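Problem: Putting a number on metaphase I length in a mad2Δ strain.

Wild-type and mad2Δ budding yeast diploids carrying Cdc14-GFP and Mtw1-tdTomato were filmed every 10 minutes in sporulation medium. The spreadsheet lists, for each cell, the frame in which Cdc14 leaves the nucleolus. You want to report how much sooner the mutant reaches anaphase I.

The anaphase marker here is Cdc14, which mad2Δ and mad1Δ cells, unlike mad3Δ cells, often release before their kinetochores split at metaphase I. Scoring release can exaggerate the acceleration.

Film Rec8-GFP with Mtw1-tdTomato instead. Call anaphase I at the first frame of abrupt, sustained bulk Rec8 loss, ignoring the pericentromeric remnant. Measure metaphase from kinetochore splitting to that frame. Separately, measure from prophase exit, when dispersed kinetochores recluster, to splitting. These mutants take longer over this earlier interval, so a single total would mix a delay with their shortened metaphase.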